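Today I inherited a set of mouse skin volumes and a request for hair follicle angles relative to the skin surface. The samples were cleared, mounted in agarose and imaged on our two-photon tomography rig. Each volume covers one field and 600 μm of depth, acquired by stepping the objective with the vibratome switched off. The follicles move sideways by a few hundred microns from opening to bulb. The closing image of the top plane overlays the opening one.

Do I need a reference for alignment here? I would if the block had been cut between images, since small lateral shifts can build into a convincing false slope. These stacks were made by focusing through intact skin, with no blade passes or stitching, and the top plane stayed put. There is no reason to re-embed with beads. I will apply the usual voxel calibration, including refractive scaling of depth, draw each follicle's axis from opening to bulb, and measure its angle to the fitted skin surface.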